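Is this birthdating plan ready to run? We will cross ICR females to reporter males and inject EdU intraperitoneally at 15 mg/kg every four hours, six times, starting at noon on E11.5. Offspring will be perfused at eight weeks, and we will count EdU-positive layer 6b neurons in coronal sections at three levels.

Best answer: Not yet. Your interval is chosen to catch every dividing cell, but your measurement needs animals that live long after treatment. Each dose added for completeness is another burden on a pregnancy, and the cost may stay hidden until birth.

In ICR dams, your schedule during E11.5–E12.5 loses almost all pups to stillbirth or abandonment, leaving next to nothing to perfuse. A day earlier it lets about 60% grow up, so tolerance appears to depend on stage. Nobody knows why.

Let survival set the schedule. Give four injections of 15 mg/kg, six hours apart: noon, 18:00, midnight and 06:00. This yields viable pups, with about five times the labeled subplate density of a single pulse. The survival rate isn't established, so follow pilot litters through nursing, and check labeling at birth against a single-injection control.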